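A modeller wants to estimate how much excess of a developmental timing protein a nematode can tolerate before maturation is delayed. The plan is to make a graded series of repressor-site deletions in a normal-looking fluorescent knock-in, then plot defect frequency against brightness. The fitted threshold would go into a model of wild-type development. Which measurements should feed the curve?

Brightness tracks fusion abundance, while defects follow activity. These can diverge: C-terminal GFP on C. elegans LIN-28 hides a moderate overexpression defect but leaves a severe one intact. Similar behaviour here would inflate the fitted tolerance.

Build each deletion with and without the tag. Set x = tagged mutant fluorescence / tagged parent fluorescence, matching cells and stage. Set y = defect frequency in the corresponding untagged mutant, with its parent as baseline. Confirm similar mRNA changes across backgrounds, then fit y against x, reporting the threshold in units of relative fusion expression.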